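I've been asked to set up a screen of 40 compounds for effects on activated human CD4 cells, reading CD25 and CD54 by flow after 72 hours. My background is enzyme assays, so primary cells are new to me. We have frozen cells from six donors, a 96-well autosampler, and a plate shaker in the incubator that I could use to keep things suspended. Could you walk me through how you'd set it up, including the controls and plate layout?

I'd run one concentration on duplicate plates in three donors, saving the other three for confirmation. Leave the shaker off, because the cells need to settle against the beads and each other. Even after activation and with added IL-2, gentle shaking can lower CD25 and CD54, your two readouts. This may not hold in every setup, so if you ever need to shake, first compare identical shaken and stationary plates from one donor, and give each its own vehicle controls.

1. Thaw and rest cells overnight in RPMI with 10% FBS, using one serum lot. Aim for over 85% viability.
2. Pilot one donor to titrate antibodies and CD3/CD28 beads (1:4 to 1:1 beads to cells). Choose a submaximal ratio so changes show in either direction.
3. Seed 50,000 to 100,000 cells per round-bottom well, in 200 µL final volume. Fill the perimeter with PBS to limit evaporation.
4. Divide the inner 60 wells into 40 compounds, eight stimulated vehicle controls, four unstimulated, four with 100 nM dasatinib as an inhibitor control, and four for staining controls. Scatter the controls and rearrange the duplicate plate.
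5. Add compounds at 1 µM (10 µM for weak enzyme inhibitors) an hour before the beads, with 0.1% DMSO throughout.
6. At 72 hours, remove beads magnetically and stain for viability, CD4, CD25 and CD54. Prepare single-stain compensation controls, enable autosampler mixing, and collect at least 5,000 live singlets.

Normalize median fluorescence to each plate's vehicle wells, treating donors as your replicates. Record live counts too, since toxicity can mimic inhibition, then confirm hits with an eight-point, threefold dilution series.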